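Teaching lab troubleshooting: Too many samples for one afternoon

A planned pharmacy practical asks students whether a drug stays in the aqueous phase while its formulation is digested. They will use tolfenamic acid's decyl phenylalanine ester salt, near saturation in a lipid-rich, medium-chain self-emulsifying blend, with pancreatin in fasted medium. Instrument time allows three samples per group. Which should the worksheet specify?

This salt moves into dense oil and some precipitate within minutes of enzyme addition, and is mostly aqueous again after an hour. Students sampling only the ends would conclude that it never left.

Try 5 minutes for the middle sample. Check that choice in replicate rehearsals, sampling before enzyme and at 5, 15 and 60 minutes. Inhibit lipase immediately, spin identically, avoid the oil and correct for dilution. Look for an early value clearly below both ends, then put the lower early point on the worksheet alongside the pre-enzyme and final samples.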